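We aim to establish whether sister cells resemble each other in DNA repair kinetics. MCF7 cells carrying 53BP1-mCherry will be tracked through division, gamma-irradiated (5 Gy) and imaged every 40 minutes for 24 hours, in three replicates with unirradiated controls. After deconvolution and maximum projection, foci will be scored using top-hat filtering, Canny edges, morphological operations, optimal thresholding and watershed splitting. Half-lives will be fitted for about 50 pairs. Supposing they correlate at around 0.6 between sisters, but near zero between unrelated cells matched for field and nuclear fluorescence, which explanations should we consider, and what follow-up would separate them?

Let's follow two sisters. They are born together, split their mother's proteins and reach the irradiator at the same age. They therefore probably meet their breaks in the same cell-cycle phase, with similar DNA content and access to homologous recombination, and then arrest at the same checkpoint. Unrelated neighbours share the transfer, cooling and illumination, but not that clock. Since phase affects repair kinetics, it could supply much of a 0.6 correlation.

Could our threshold produce the resemblance? It can shift counts and half-lives, but it would need to bias sisters together while sparing pairs matched for field and brightness. Their near-zero correlation makes that unlikely, and rescoring at a few thresholds is a sufficient check.

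So we'd accept the resemblance as real, with shared cell-cycle position the first explanation to test, followed by inherited repair protein or chromatin states, and stable subclonal differences. We can use our movies to match unrelated cells for time since division, then confirm phase with a geminin or PCNA reporter. If those pairs approach 0.6, timing explains it. If sisters stay more alike, we compare cousins and recloned lines: similarity fading over generations suggests transient inheritance, while persistent differences suggest genetic or stable epigenetic causes.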